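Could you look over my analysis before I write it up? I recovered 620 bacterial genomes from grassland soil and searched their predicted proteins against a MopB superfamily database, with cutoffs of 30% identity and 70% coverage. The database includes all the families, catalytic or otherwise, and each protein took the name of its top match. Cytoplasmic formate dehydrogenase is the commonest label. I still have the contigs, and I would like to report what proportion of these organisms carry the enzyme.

Counting top matches is standard, but it can put complex I's NuoG (Nqo3) in your formate dehydrogenase total, even with NuoG in the database. The proteins share a fold and iron-sulfur domains, and losing one metal ligand hardly changes a score. You need to check that residue in every hit, including the strongest.

1. Search the contigs and translate the complete genes, preserving selenocysteine codons that annotation may have treated as stops.
2. Align all candidates with characterized formate dehydrogenases and NuoG proteins. Use an enzyme of known structure to distinguish the metal-ligand column from the iron-sulfur cysteines.
3. Keep sequences with cysteine or selenocysteine there. Exclude well-aligned sequences without either, and call fragments or doubtful alignments unresolved.
4. Compare those calls with a tree and gene neighborhoods. Adjacent complex I genes point to NuoG.
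5. Divide the number of genomes with a retained sequence by 620. Report this with and without unresolved candidates, state the fraction of hits excluded, and rerank the families.

The loss could be substantial, but there is no established figure for it. Even retained genes are not proof of substrate, activity or reaction direction.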